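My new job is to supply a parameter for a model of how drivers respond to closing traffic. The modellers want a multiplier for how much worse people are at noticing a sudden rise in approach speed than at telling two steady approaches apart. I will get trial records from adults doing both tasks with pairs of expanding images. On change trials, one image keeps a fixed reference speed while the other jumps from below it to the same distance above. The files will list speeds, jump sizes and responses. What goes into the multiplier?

I could divide the jump threshold by the steady threshold, but that would build a penalty into the model before any driver had earned it. A jump from V − d to V + d measures 2d, while the two images differ by just d at any moment. Given independent Gaussian noise of equal size on each speed estimate, someone equally sensitive in both tasks would get a multiplier of about 1.4 to 2. For adults viewing upward steps in approach speed, the deficit is clear on the jump scale, and the evidence for it goes away on the d scale.

So my first step matters most. I will recode every change trial as d, the final speed minus the reference V. For the steady trials I will use Δ, the test speed minus V.

Next I will fit each person's accuracy against d and against Δ, and take both thresholds at 75% correct. I will then form d/Δ within each person and estimate the group ratio with a confidence interval.

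If the modellers want proportional thresholds, I can divide both by V. Dividing the jump by its starting speed would turn a supposed d/V of 0.20 into 0.50, which would badly mislead anyone setting it beside the steady figure.

I will also supply the 2d thresholds in a separate, labelled table, so that they have the physical size of a detectable jump.

My covering note needs care. A ratio near 1 would say that performance matches in this design, which falls short of showing that the underlying sensitivity is the same. If the model needs sensitivity to the jump itself, I will request a further condition in which base speed varies widely between the two images, and see whether performance holds.

I will hand over d/Δ with its interval, and recommend an extra penalty only if that interval lies above 1.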